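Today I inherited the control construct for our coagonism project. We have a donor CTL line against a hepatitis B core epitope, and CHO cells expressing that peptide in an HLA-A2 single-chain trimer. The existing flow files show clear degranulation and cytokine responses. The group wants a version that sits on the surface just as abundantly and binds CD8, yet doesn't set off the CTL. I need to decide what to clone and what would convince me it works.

My first instinct is K66A, because it disrupts so many A2-restricted TCRs. But that reputation comes from other peptides, and CTL are sensitive enough to fire on whatever recognition remains. K66A can also pull down surface expression, perhaps by loosening peptide binding, even though the peptide is linked on. I would risk losing both silence and matched density.

V152E is the better bet, since it can shut off unrelated TCRs where most helix changes fall short. I'll locate valine 152 by counting from the mature heavy chain. If I get only one construct, that is it. Its record covers just an envelope and a Gag specificity in CHO cells, though, so I'll ask to run a few other helix substitutions beside it.

Each candidate must carry the core peptide, since a trimer that never stimulated would tell me nothing. I'll transfect transiently, add CTL for about three hours, and read CD107a, IFN-γ and TNF. My pass mark is all three down at the level seen with untransfected CHO cells.

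Poor expression could fake a pass, so next I'll sort bright stable clones, match them to wild type and repeat. Any TCR-like antibody staining will need an irrelevant-peptide trimer beside it to expose cross-reactivity at that density.

Then I need evidence of CD8 function. I'll transfer the mutation to a nonstimulatory trimer, coexpress a small amount of wild-type agonist, and look for enhancement over agonist alone.

D227K/T228A offers no shortcut. It knocks out CD8 binding, and its apparent silence ends once neighbouring nonstimulatory HLA-A2 provides that binding.

When I hand this over, I'll explain that I measured activation rather than binding, and that residue 152 borders the groove and could shift the peptide. Nobody should assume it works in other alleles, or treat it as inert when agonist shares the cell.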